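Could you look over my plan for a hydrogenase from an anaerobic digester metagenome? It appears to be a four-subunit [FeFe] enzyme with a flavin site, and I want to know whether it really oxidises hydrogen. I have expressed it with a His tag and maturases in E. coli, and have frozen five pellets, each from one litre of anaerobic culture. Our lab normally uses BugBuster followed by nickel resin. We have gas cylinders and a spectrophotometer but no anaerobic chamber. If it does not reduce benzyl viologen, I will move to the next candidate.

Your routine could make you discard a good candidate. Detergent extraction can cut the activity of such a complex by tens of times while still delivering protein from the column. Start with sonication in a protective buffer, which can yield active enzyme without a chamber.

First, prepare 50 mM Tris-HCl, pH 7.5, with 150 mM NaCl, 25 mM imidazole, 1 mM dithiothreitol and 2 mM flavin mononucleotide (FMN). Bubble this and all other buffers with nitrogen until saturated. Pool the pellets in 50 mL, add lysozyme and DNase I, and flush the material with argon at each stage.

Next, put the suspension in ice water under argon and submerge the probe. Alternate 5-second pulses with 5-second rests at roughly 20% amplitude, staying under 10 °C. Allow about 40 minutes in all, ending when no more protein is released.

Centrifuge the lysate in sealed tubes for 20 minutes at 20,000 × g and 4 °C. Purify it straight away on nickel resin equilibrated in the buffer minus FMN.

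Then determine specific activity before and after the column. Record benzyl viologen reduction at 578 nm and 37 °C in hydrogen-saturated buffer against a nitrogen-saturated control. About 20 µg of purified protein is a sensible first amount. Check hydrogen production from reduced methyl viologen too, remembering that dyes do not establish the natural partners.

Because your enzyme is new, compare buffers with and without fresh dithionite once you know the resin tolerates it. The single-subunit enzymes HydA1 and CpI reportedly fade faster without it.

Those two also survive BugBuster, so detergent is not always harmful. The warning rests on one complex, and the cause could be oxidation or cofactor loss as well as detergent, which is why the additives matter. To find out whether yours tolerates BugBuster, lyse halves of one pellet both ways with identical additives and compare activity per milligram.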